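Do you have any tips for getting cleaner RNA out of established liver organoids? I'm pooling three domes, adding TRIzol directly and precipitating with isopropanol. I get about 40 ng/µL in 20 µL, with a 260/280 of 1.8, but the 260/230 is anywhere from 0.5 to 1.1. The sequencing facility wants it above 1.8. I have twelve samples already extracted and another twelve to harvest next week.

The low 260/230 is most likely guanidine and phenol carried over from TRIzol, which is especially noticeable in dilute RNA. Your existing samples should be recoverable.

You have about 800 ng each, so use a low-elution cleanup column, such as Zymo RNA Clean & Concentrator-5 or RNeasy MinElute. Add an extra wash, spin dry and elute in about 15 µL, trying one sample first. Alternatively, add 0.1 volume of 3 M sodium acetate, GlycoBlue and 2.5 to 3 volumes of ethanol, leave overnight at −20°C, spin cold at full speed for 30 minutes and wash twice with 75% ethanol.

Next week, remove all the medium and use a full 1 mL of TRIzol per three domes. Leave a generous margin above the interphase, repeat the chloroform extraction, and precipitate with carrier. Wash twice, then spin again and remove the last droplets with a fine tip. Going straight from the aqueous phase onto a column is easier for future projects, but if these 24 will be compared, keep the extraction similar and give them all the same final cleanup.

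Check concentration by Qubit and integrity on a TapeStation or Bioanalyzer, since phenol can inflate NanoDrop readings. Send the facility those results before attempting a second cleanup, as the ratio is unreliable below about 20 ng/µL and many will accept intact RNA that misses it.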